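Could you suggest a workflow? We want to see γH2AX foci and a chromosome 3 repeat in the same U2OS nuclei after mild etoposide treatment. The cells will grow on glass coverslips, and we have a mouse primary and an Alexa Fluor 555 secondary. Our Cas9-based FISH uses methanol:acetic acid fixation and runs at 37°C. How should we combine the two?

Most people would worry about heat denaturation spoiling the staining, but your FISH never exceeds 37°C.

The real question is whether a treatment that damages a target must also erase every record of it. Often it doesn't, because detection needs just one lasting feature. Spiders stored for years in 95% ethanol can still provide thousands of gene sequences from RNA, probably because drying protects enough fragments. Your lasting feature could be bound antibody, and overlooking it would push you into separate coverslips, sacrificing the same-cell comparison.

Acid before antibodies would leave almost no γH2AX foci at your dose. Completed staining, though, can come through with similar counts, if poorer contrast. Fix in methanol for 5 minutes at −20°C, block in 1% BSA, and apply primary overnight at 4°C and secondary for an hour. Only then give 20 minutes in cold 1:1 methanol:acetic acid, wash three times and start FISH, without formaldehyde. Not everyone gets good retention, so compare your final counts against a methanol-only coverslip.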